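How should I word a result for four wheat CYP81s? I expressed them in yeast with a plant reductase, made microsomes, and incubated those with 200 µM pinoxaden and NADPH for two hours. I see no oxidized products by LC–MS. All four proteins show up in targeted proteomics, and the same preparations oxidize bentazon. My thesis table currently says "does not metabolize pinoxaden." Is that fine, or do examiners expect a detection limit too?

Change it to "not detected in microsomes," then try living cells. Some wheat CYP81s make small amounts of oxidized pinoxaden or clodinafop in culture while their microsomes give nothing measurable. Longer exposure might explain this, but that is untested. Your proteomics shows that protein is present, and bentazon shows that it works on bentazon. Neither shows that your assay can reveal pinoxaden oxidation.

Induce dense cultures of all four strains and an empty-vector strain. Feed them pinoxaden for 24 hours, spin out the cells, and compare the supernatants by LC–MS. Look for small oxidation peaks above the empty-vector background, and check their accurate mass and fragmentation. If you can get a known pinoxaden oxidizer, include it in both formats. Without one, even two negatives remain provisional. A positive culture establishes turnover, but gives no specific activity.

Don't move everything into cells, though. Nicosulfuron can fail the opposite way, so for that herbicide begin with microsomes plus NADPH, using maize CYP81A9 as your positive control.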